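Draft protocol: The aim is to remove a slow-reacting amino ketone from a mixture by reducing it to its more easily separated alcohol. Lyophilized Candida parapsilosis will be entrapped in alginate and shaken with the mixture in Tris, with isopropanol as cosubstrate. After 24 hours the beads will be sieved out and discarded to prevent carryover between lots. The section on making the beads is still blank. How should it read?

Comments: The blank hides a decision that looks purely mechanical, namely how to harden the support. A hardening agent stays beside the catalyst throughout the reaction and can influence its performance. Quick reactions may finish regardless, but slow ones expose the difference. Most people would write in calcium here, and could then blame the yeast for ketone left in the mixture.

With this yeast, fresh beads set with zinc can convert much more of a reluctant ketone, despite zinc's toxic reputation and even when the substrate carries an amine. Nobody has established why, and the evidence is limited to one strain. Zinc beads fall behind after several cycles, but yours are discarded after one, so start with zinc and keep calcium as the comparison.

1. Dissolve 0.8 g sodium alginate in 40 mL water at 50 °C and cool. Add 4 g cells in 20 mL water and stir for an hour.
2. Drip half into chilled 2% w/v zinc chloride and half into 2% calcium chloride, forming 1.5–2 mm beads.
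3. Cure for 12 hours, then wash three times with 50 mM Tris, pH 7.5.
4. Test both on the real mixture at 0.3 g beads per mL and 30 °C, and adopt whichever leaves less ketone at 24 hours.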